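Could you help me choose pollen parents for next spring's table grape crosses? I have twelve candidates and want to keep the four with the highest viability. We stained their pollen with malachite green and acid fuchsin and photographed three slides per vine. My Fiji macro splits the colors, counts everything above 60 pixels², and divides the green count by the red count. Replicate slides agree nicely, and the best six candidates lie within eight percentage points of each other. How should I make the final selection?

Check what the green count contains before you rank anything. In some grape genotypes, viable grains carry small fuchsin-stained blobs, probably expelled cytoplasm. These register in green but not red, so a shared low cutoff can count them as extra viable grains. One counted blob per ten viable grains makes a true 80% read as 88%, enough to reorder your best six. Replicates would still agree, because the error follows the genotype.

1. Look through raw images of all twelve candidates for balloon-like blobs beside viable grains.
2. Threshold red, which shows all grains, separately from green, which shows cytoplasm. Dilate, fill holes, erode, and apply a watershed.
3. Classify some aborted grains, viable grains, and blobs by hand in each candidate, and measure their areas.
4. **Give each channel its own minimum area.** Keep red below the smallest aborted grain. Raise green to just below the smallest viable grain of your smallest-grained candidate. Aborted grains remain in the total because that comes from red.
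5. Leave the other limits generous. Grapevine starting values are 60–800 pixels² in red, 100–800 pixels² in green, and circularity of 0.40–1.00, but your own measurements must decide the areas.
6. Count about 1,000 grains per sample, at roughly 30–280 per image. Calculate 100 × summed green count / summed red count.
7. Confirm on overlays that each green object is a whole grain also counted in red, and compare with manual percentages within each candidate. If blobs overlap viable grains in size, count that candidate manually.

The benefit of the raised cutoff has not been measured separately, so run both green settings and inspect what disappears, especially where one candidate falls further than the rest.

Then rank the corrected percentages, treating gaps within slide-to-slide variation as unresolved. Test germination in your finalists, since staining does not demonstrate it.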